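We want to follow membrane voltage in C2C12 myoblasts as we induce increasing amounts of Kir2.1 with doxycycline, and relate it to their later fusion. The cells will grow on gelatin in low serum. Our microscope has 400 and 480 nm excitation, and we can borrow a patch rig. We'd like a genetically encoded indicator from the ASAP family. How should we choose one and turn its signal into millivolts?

As you turn up the dose, you'll be changing both the voltage and the protein content of the membrane around the indicator. When the thing being titrated can also affect the readout, any artefact grows with dose, and looks just like a convincing dose response.

Overexpressed Kir2.1 has this ability in HEK293T cells. It compresses the response of ASAP-type sensors at clamped voltages and moves their midpoints positive, probably by lodging against the voltage-sensing domain. A nonconducting mutant suppresses them equally, and excitation ratios are distorted too. I can't say how large the effect would be in myoblasts, but a single curve from uninduced cells could give you a false voltage threshold for fusion.

Since Kir2.1 is your subject and has to stay, choose the sensor for resistance to it. Start with rEstus-NI, which gives a strong 400 nm signal for ratios, and add A79W in its S1 helix. That mutation cuts the loss from about half to about 14% in HEK293T cells.

Then check it in uninduced, intermediate and fully induced myoblasts. Clamp from −120 to +80 mV, record at both wavelengths, and fit each cell's curve. Plot its fluorescence change, normalized to −120 mV, against current density at that voltage. If resistance carries over, the plot should be nearly level and the midpoints should be close. Otherwise, convert each dose's ratios with a calibration made at that same induction level.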